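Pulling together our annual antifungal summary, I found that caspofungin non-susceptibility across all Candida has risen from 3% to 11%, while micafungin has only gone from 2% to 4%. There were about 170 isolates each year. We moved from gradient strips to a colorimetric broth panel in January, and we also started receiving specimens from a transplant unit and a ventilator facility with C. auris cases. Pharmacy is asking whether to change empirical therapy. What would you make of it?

I wouldn't change empirical therapy on these figures. Most of the caspofungin rise is probably due to the method change, with some contribution from your new patients. Caspofungin MICs are notoriously method dependent, and true FKS-mediated resistance usually raises micafungin too. You have gone from roughly 5 to 19 isolates for caspofungin, but only from 3 to 7 for micafungin, which is well within chance.

I would work through it in this order:

1. Keep the first isolate per patient per species, exclude screening swabs, and split by species and source unit. A few repeatedly cultured patients could explain much of the rise.
2. List the isolates that are non-susceptible only to caspofungin. Colorimetric panels often put susceptible C. glabrata and C. krusei in the intermediate category, so a cluster just above the breakpoint points to the method.
3. Analyze C. auris separately, using the tentative CDC breakpoints. On YeastOne, inhibited wild-type cells can turn the whole caspofungin row pink, looking highly resistant while micafungin and anidulafungin stay low. Recheck such rows at 50% growth reduction against the control, ignoring color, and keep reading the other drugs by color. This is off-label, so validate it before reporting.
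4. Retest the discordant isolates with your old strips, and run some of last year's on the new panel if you banked them. If the results follow the method, you have your explanation.
5. Send anything non-susceptible to micafungin or anidulafungin for reference testing and FKS sequencing, and review prior echinocandin exposure and treatment failures. For C. auris on YeastOne, use above 0.25 mg/L for either drug as a provisional trigger, since the CDC breakpoint of 4 misses mutants.

The real concern would be confirmed resistance concentrated in the transplant unit or ventilator facility. That would justify unit-specific guidance, usually liposomal amphotericin B for breakthrough infection or known resistant colonization, with infectious diseases input. Any echinocandin-resistant C. auris should go promptly to infection prevention and public health.

For now, tell pharmacy that an echinocandin remains first line and that the two years aren't directly comparable. In the summary, use micafungin as the class indicator, footnote both changes, and flag species with fewer than 30 isolates.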